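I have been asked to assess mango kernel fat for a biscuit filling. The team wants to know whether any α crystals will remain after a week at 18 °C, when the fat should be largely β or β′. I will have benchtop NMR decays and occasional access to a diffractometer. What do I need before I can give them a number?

I need controls. In β/β′-rich cocoa butter, the three-term, fixed-sinc fit mistakes roughly a fifth of the signal for α. Restricted distributions remove most of that, but neither finding is established for mango fat.

I'll fit diffraction-verified α-free controls spanning my temperatures and solids, plus an α-rich one. If they read near zero and mainly α respectively, the usual fit stays. Otherwise, I'll add CPMG echoes and retest with non-negative amplitudes over restricted ranges of Gaussians, damped sincs and exponentials. I'll report semi-quantitative fractions from whichever passes, and use diffraction if neither does.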